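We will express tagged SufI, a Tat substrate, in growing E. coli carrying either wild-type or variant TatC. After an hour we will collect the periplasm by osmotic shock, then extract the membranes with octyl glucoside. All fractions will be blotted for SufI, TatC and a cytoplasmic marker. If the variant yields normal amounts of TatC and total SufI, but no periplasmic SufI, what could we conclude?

Cell lysis is the familiar objection to such fractionations, but your cytoplasmic marker will expose it.

A negative result in a protocol involving detergent also raises the possibility that a machine has been parted from its helpers, and looks defective for that reason alone. This happens when Tat is rebuilt in liposomes, where transport fails unless the glycolipid MPIase is added back. However, the separation has to precede the activity being measured. Your export takes place in living cells, and detergent arrives after the periplasm has been collected. Nothing lost in extraction can change where SufI went, so proceed as drafted.

1. Process both strains together, loading equal cell equivalents.
2. Confirm that wild-type periplasm contains SufI and lacks the cytoplasmic marker.
3. If the variant behaves as you suppose, conclude that it impairs SufI export under these conditions.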